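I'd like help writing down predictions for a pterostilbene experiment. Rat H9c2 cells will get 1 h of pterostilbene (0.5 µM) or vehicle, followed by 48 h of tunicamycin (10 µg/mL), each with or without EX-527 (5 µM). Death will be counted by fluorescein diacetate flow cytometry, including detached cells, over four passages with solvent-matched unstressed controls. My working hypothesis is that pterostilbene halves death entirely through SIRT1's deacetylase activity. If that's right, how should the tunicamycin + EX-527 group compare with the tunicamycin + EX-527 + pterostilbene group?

EX-527 inhibits SIRT1's deacetylase activity, and 5 µM should block most of it in cells. If all of pterostilbene's protection runs through that activity, the inhibitor leaves it no way to reduce death.

Could EX-527 be acting on something else? Its nearest alternative targets, SIRT2 and SIRT3, are far less sensitive, and 5 µM is a conventional dose for inhibiting SIRT1. Both groups in your comparison also receive it, so any background effect on survival is shared. An off-target action would have to give pterostilbene a new way to affect death to alter this prediction, and there is no reason to expect that.

EX-527 may raise death above tunicamycin alone by removing basal SIRT1 protection. For illustration, 40% death with tunicamycin and 20% with pterostilbene might become 50% in both inhibitor groups.

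So write down that tunicamycin + EX-527 and tunicamycin + EX-527 + pterostilbene should show essentially the same death, at or above the tunicamycin-only level, with the halving abolished.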